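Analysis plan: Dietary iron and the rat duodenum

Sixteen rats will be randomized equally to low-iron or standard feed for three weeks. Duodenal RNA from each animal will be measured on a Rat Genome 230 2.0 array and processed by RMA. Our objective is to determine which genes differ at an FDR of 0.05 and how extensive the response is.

**Diagnosis.** Testing will wait until we have inspected difference-versus-average plots of the summarized values, between diets and for each array against a reference. The reference, r, will be each probe set's mean after excluding its four highest and four lowest values. Residual intensity-dependent skew could otherwise make a narrow response appear widespread.

**Adjustment.** If lowess trends depart from zero, we will select one invariant set across all sixteen arrays. Four cycles of within-array ranking will each remove the (N − 5000)/4 rows with highest rank variance, where N is the initial noncontrol count. Ranks will be recalculated each cycle to undo displacement by regulated genes.

For every array x, we will regress x − r on (x + r)/2 by lowess with span 0.25. Only the 5,000 retained rows will enter the fit, preserving unbalanced regulation. Interpolated fitted values will be subtracted from all rows before testing.

**Reporting.** We will check for flattened trends and reduced replicate variance, and present both gene lists. Because true expression is unknown, hits lost on adjustment will be labeled suspect rather than false.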